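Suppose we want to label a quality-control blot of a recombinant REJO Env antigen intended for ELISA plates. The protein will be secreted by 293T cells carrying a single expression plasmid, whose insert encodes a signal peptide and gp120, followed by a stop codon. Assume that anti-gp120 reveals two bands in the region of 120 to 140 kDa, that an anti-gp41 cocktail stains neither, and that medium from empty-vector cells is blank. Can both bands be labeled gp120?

The answer follows from tracing where each possible band comes from.

1. A full-length env gene is translated as one chain, gp160, which is cut into gp120 and gp41. Cells expressing that gene can therefore yield three Env species.

2. Anti-gp120 can recognize two of those species, gp120 and gp160. Because differences in glycosylation also shift mobility, size alone cannot distinguish a heavy form of gp120 from precursor.

3. Of those two, only gp160 includes gp41 sequence. A negative gp41 blot thus excludes it only if the antibodies would have detected it at that load.

4. That condition is the weak point for REJO particles from 293T cells. A seven-antibody cocktail stains their free gp41 strongly and their doublet not at all, while 2F5 weakly stains the upper band, which probably contains precursor. Such samples need a parallel blot with 2F5 at 2 µg/ml.

5. All of this depends on the full-length gene in step 1. Here the coding sequence stops at the end of gp120, and the cells have no other source of HIV-1 Env. They cannot make gp41 or gp160, however well or poorly any antibody would detect them. A 2F5 blot has no precursor to find.

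6. The remaining question is whether the bands come from the insert. Reactivity with anti-gp120, together with a blank empty-vector lane, shows that they do. Different glycosylation is a plausible reason for their separation, but the assignment does not depend on that explanation.

The ordinary procedure is therefore sufficient. Run the antigen beside empty-vector medium and size markers, probe with anti-gp120, and confirm that both bands appear only in the antigen lane. Then label both as gp120, giving the apparent mass of each.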